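Dear colleague,

A glance at stem cells the day after thawing could persuade you that freezing had done no harm. Yet cells frozen in gels can look fully viable then, and later secrete less, stop dividing and die, probably from cooling too fast. An easy test passes cells that a harder one would fail. That brings me to your plan.

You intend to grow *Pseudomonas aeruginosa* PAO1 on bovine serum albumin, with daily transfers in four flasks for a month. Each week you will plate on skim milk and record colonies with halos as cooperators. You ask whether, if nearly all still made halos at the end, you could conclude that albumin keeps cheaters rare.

Your halo, like next-day viability, asks less than the real task does, and so can conceal failures. It mainly reports one protein-cutting enzyme, LasB, whereas living on protein can take several. You might credit albumin with suppressing cheaters that you simply cannot see. Unlike the thawed cells, though, these call for a different test, rather than a later look.

On casein, rpoS mutants make normal halos but cheat on a secreted aminopeptidase, reaching up to 25%. I can only suspect this on albumin. Please replicate all isolates, beside wild-type and rpoS controls, onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, the only nitrogen source. Marginal or absent growth after 24 hours at 37°C marks a suspect. Then test both suspects and apparent cooperators on albumin itself, calling them cheaters only if they grow poorly alone and outgrow a cooperator when mixed at 1:99.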